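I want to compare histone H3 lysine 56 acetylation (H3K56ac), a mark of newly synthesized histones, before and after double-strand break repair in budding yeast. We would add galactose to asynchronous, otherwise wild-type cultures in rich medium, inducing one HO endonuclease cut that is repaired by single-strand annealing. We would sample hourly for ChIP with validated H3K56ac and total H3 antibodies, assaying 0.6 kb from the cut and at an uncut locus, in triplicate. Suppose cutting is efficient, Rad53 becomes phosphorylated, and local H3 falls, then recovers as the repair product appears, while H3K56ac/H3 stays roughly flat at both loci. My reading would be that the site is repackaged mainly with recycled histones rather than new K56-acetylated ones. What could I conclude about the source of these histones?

The technical basis is good. Efficient cutting limits the contribution of uncut cells, normalizing to total H3 separates acetylation from occupancy, and H3 recovery alongside the repair product supports reassembly. The probe must lie in sequence retained after annealing, but recovery of its signal would largely settle that.

The harder question is whether recycled and new histones would look different. New H3 is extensively acetylated at K56, but the mark indicates age only if it is subsequently erased. Hst3 and Hst4 normally do this after S phase. An asynchronous culture therefore starts with appreciable K56ac in chromatin, and the damage checkpoint, whose activation Rad53 phosphorylation would confirm, downregulates Hst3. Cells that replicate and then arrest with the break can retain the mark on histones already deposited. Those histones could be evicted and recycled while still acetylated.

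Would new histones nevertheless raise the ratio? They should if the resident chromatin were sparsely acetylated and the incoming mark persisted. However, a relative ChIP ratio does not reveal the starting fraction acetylated. If that fraction is substantial, considerable replacement could produce a modest rise that is difficult to resolve in triplicate. Conversely, any remaining deacetylase activity could erase the mark on new histones between hourly samples. The uncut locus controls for global changes, but it does not show what signal complete replacement would give, and neither does antibody validation.

A flat ratio is thus compatible with recycling, new deposition or a mixture. I would conclude only that H3 occupancy recovers without a detectable change in K56 acetylation per H3, leaving the source unresolved. To determine the source, I would use an epitope-tag switch on H3, completed before cutting, and follow the old and new tags at both loci.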